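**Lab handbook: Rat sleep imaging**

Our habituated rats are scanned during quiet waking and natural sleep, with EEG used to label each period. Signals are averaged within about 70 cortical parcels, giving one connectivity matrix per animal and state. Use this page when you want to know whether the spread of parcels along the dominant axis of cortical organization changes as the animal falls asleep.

1. Declare a primary diffusion embedding beforehand, such as cosine at 10% density, so results cannot steer the choice.
2. Run both cosine and normalized angle at 10%, 50% and 90% density, because the customary normalized angle at 10% can hide range differences.
3. Leave alpha at 0.5, since it matters little.
4. Raise density everywhere if any affinity graph fragments, because fragmentation can inflate range.
5. Compare states within settings and report every standardized effect size. This guidance comes from limited macaque evidence, so check that directions agree in rats.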